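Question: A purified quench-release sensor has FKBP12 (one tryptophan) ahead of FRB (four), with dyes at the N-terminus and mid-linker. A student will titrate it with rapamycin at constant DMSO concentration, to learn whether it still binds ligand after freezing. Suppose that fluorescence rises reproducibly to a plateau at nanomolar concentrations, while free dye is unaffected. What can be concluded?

Model answer: Solvent cannot explain the rise, because every well contains the same amount.

The layout resembles those that give poor contrast. A contact-quenched reporter needs nearby quenchers whose effect binding removes. Here the tryptophan-poor domain adjoins the first dye, and the second dye may add quenching that persists after binding. One N-terminal dye followed by FRB would be the choice for a larger response.

However, those drawbacks shrink a signal, and cannot create a saturable dependence on rapamycin. They could make a flat result ambiguous, but this result is positive, and the question doesn't concern its size. The student can conclude that the thawed preparation contains sensor that binds rapamycin, and should fit the usual four-parameter logistic curve without rebuilding anything.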